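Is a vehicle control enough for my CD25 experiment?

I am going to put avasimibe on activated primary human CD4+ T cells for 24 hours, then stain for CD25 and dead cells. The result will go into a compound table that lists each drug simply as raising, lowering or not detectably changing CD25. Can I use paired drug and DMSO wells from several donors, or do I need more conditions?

Your paired wells are enough. Extra conditions become necessary when someone wants to explain an avasimibe response by cholesterol esterification, because the drug also suppresses glucosylceramide synthase in these cells. That claim would call for hexosylceramide and ceramide measurements, with pactimibe and eliglustat for comparison. Your table records only whether the compound changes CD25, and that answer holds whichever enzyme is responsible. Keep DMSO equal, gate on live cells, estimate the paired difference across donors with its confidence interval, and enter the result as the effect of avasimibe.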